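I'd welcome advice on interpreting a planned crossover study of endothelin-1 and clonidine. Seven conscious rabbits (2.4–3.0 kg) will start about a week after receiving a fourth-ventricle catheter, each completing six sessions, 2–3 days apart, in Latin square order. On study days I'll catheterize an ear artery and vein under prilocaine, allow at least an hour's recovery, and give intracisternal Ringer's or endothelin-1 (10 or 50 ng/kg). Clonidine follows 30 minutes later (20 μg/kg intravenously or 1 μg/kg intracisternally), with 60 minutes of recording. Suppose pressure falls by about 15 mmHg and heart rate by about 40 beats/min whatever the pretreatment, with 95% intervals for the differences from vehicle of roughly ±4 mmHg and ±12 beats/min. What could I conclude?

Each rabbit experiences handling, ear puncture and drug exposure six times in about two weeks, so cumulative stress or deterioration could shift its baseline. However, the procedures are minor, an hour allows settling, and two to three days is ample for clonidine to clear. The Latin square spreads any drift across treatments. Hiding a real interaction would require treatment-specific carryover, which is unlikely, and large irregular drift would have widened the intervals.

The peptide might also be gone before clonidine acts, since recording spans 30 to 90 minutes after pretreatment. Yet endothelin-1 dissociates very slowly from its receptors, and its effects outlast the free peptide. The response to the small intracisternal clonidine dose also supports a working catheter, although it does not independently prove peptide activity.

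The reasonable conclusion is that intracisternal endothelin-1, at these administered doses and this interval, does not substantially alter clonidine's hypotension or bradycardia by either route in conscious rabbits. The intervals exclude changes greater than roughly 4 mmHg and 12 beats/min, or about 27% and 30% of the responses. Smaller effects, effects at other doses or times, and a role for endogenous endothelin remain open.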